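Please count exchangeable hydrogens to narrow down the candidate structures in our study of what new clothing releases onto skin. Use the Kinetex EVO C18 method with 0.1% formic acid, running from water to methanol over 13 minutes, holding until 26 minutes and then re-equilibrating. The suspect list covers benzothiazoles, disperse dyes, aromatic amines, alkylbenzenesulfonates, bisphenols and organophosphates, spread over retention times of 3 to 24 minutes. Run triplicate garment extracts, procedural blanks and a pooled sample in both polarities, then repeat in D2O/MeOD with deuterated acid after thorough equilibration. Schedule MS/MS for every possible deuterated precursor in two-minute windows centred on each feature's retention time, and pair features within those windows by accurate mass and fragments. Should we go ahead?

The exchange chemistry looks sound to me. With both solvents and the acid deuterated and the column equilibrated, hydrogens on oxygen and nitrogen should exchange quickly, and the small protiated injection should be washed away from retained compounds. Some back-exchange in the source, or slow exchange at activated ring carbons, could blur a count, but scheduling every possible precursor should reveal those patterns. The charging deuteron is routine bookkeeping, and blanks cover laboratory contamination.

I am less comfortable assuming that every feature stays within a minute of its original retention time. For neutral compounds eluting during the gradient, I expect small shifts, because the rising methanol fraction compresses differences in retention. But the gradient ends at 13 minutes and the list extends to 24. Those late features elute isocratically, where a ten percent change in retention could use up most or all of the margin.

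I also wonder why anything on this list survives so long in pure methanol. Some organophosphates are very hydrophobic, but the alkylbenzenesulfonates may be held by ionic attraction, since EVO C18 can behave as a slightly positive surface in weak formic acid. Deuterated solvents alter acid dissociation, and therefore both surface charge and the formate available to displace those anions. Ionizable amines could move as well. I cannot predict the size or direction confidently, but shifts beyond a minute are a credible risk, and longer equilibration would not remove them. A displaced compound would get no MS/MS, or a neighbouring isomer could be paired in its place, with all three replicates agreeing.

I would go ahead only after running the pooled sample in deuterated eluents in full scan, in both polarities, with the methanol hold extended for that run. I would locate each feature by its possible exchanged masses and homologue elution order, then centre the MS/MS and pairing windows on the observed deuterated times, keeping the longer hold if anything elutes near or beyond 26 minutes.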